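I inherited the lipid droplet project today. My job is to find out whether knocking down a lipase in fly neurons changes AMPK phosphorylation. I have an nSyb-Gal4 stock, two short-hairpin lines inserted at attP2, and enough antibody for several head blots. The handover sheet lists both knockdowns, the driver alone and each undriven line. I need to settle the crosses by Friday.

If both knockdowns doubled the signal, what could I conclude? Very little, since even a targetless hairpin driven in neurons can give two to three times the usual head phospho-AMPK. Both lipase lines could share that response, and none of my listed controls would show it.

I'll add nSyb-Gal4 crossed to a matched GFP short hairpin at attP2, reared and blotted alongside the rest. I'll test lipase knockdown divided by GFP hairpin, using normalized signals and a confidence interval. The artifact isn't established across drivers, so I'll also check GFP against driver-only.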